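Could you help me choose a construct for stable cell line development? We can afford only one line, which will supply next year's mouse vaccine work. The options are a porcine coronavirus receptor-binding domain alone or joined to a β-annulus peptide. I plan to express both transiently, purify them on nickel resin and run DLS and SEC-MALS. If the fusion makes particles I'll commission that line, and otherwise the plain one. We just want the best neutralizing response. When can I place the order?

Place it after a mouse comparison, because your sizing rule could commit you to the weaker protein for a year. With one viral receptor-binding domain, this peptide substantially improves mouse titers and neutralization even though both instruments show mostly monomer. Your domain needs its own test.

Record the sizes, and take the fusion forward provided it is pure, soluble and properly folded. Buffer-exchange the nickel eluate without cutting out the monomer peak, since a minor aggregated fraction might be what supplies the benefit.

Give each protein to about six mice, with the same domain boundaries, tags, purification, endotoxin level, dose and adjuvant. Measure titers and neutralization after the prime and the boost. If both groups fail, saturate or vary widely, adjust and repeat. This way of choosing takes extra animals and hasn't been benchmarked against others, but it measures the response you want.

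If the data rule out a worthwhile gain, order the plain line. If the fusion clearly wins and a second batch agrees, order the fusion line, and retest if scale-up changes the purification.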